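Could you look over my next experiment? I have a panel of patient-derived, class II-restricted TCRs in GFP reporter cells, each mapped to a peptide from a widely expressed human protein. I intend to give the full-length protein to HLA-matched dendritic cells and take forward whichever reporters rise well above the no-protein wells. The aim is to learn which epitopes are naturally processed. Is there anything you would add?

Yes, test the no-protein wells themselves. Your dendritic cells may present their own copy of this protein, so your rule could discard a truly autoreactive TCR for being active already. Treat unloaded cells with HLA-blocking antibody or isotype, at 10 µg/mL each, and calculate isotype minus blocked percent GFP-positive. Keep any reporter whose difference clearly exceeds replicate noise. Then measure loaded minus unloaded on that donor's monocytes or PBMCs, where a response to added protein may still show. Blockade proves only HLA dependence, so confirm the source with knockdown and other donors sharing just the restricting allele.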